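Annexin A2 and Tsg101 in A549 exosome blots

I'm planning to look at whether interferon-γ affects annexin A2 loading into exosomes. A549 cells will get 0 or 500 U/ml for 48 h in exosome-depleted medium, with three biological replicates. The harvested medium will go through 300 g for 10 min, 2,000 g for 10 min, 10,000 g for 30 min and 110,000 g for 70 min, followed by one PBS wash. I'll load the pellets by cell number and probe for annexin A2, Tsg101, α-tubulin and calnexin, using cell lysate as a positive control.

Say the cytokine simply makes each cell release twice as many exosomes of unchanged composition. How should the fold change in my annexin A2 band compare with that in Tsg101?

Both bands should rise by the same factor, about twofold, leaving the annexin A2 to Tsg101 ratio unchanged.

Loading by cell number means that each lane holds the material released by the same number of cells. If each cell releases twice as many exosomes, the treated lane contains twice as many, and with unchanged composition it contains twice as much of every exosomal protein. The two antibodies may give very different band intensities, but that cancels when you compare each protein with its own untreated control, provided the exposures are in the linear range.

A 110,000 g spin can also bring down aggregates and other particles, so could these push annexin A2 up more than Tsg101? They would have to carry a substantial share of the annexin A2 and increase out of proportion with treatment, and in the case you describe the cytokine changes only exosome number. Your clearing spins remove cells, debris and most large vesicles, the wash reduces soluble carryover, and calnexin will flag ER-containing debris. A small background shared by both conditions would only pull the measured change slightly below two.

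Across your three replicates, expect the annexin A2 fold change divided by the Tsg101 fold change to be close to 1, within ordinary blot scatter. Increased loading per exosome would instead appear as annexin A2 consistently rising more than Tsg101.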